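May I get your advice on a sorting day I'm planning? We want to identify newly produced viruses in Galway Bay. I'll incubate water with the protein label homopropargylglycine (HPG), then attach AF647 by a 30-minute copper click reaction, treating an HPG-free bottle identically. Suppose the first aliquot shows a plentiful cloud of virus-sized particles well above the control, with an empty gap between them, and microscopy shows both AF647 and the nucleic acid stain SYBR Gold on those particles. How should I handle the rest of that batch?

Process the rest the same way, with the 30-minute reaction.

A longer reaction earns its place when labeled viruses are so dim that they merge with sorter noise. This can happen after half an hour in Pacific coastal seawater, where extending the click step to six hours increases brightness and cuts background. The gap you describe means that your targets are already distinguishable. Your control will have had the same dye and handling, so the extra signal depends on HPG, and the microscope ties it to particles containing nucleic acid. You would be spending another five and a half hours to obtain separation you already had.

Keep the washes and instrument settings you use for the first aliquot. On a plot of AF647 against side scatter, put the gate's lower edge in the gap above the HPG-free sample and collect the bright cloud. Then lyse the particles, copy their DNA by multiple displacement amplification, and send it for sequencing.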